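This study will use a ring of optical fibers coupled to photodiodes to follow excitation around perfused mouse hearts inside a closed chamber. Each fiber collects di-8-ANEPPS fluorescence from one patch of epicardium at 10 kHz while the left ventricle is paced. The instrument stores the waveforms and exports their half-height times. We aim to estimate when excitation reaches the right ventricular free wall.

A fiber collects light from below the surface, just as a camera pixel does. Fibers facing the thin right wall probably also see the septum, whose contribution can append a slow phase to the upstroke and make the exported time approximately 2 ms late.

We will therefore review each channel with minimal filtering and mark those showing a fast rise followed by a slow phase. All channels will be retimed at their Savitzky–Golay derivative maximum, using the narrowest stable window and confirming that the maximum falls within the fast rise. Both arrival times, and their difference, will be plotted around the ring alongside waveform shape.

Because about half the error is likely to persist, we will place unipolar electrodes between fibers. Optical error will equal the mean time of the neighboring fibers minus the time of the electrode's steepest downstroke, summarized by ventricle and shape. This also checks the expected error sizes, which are weakly established and may vary with optics. A 1–2 ms delay in marked channels will count as real only if the electrodes confirm it.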